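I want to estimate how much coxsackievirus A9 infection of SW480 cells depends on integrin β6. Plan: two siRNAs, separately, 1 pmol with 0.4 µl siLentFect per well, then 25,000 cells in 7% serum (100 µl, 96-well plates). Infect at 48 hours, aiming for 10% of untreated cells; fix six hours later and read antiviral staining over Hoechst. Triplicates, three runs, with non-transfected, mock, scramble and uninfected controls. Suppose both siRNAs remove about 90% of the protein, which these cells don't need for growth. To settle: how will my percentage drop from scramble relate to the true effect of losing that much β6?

An SW480 cell in this assay settles among transfection complexes, takes up siRNA and spends two days dividing while its existing β6 turns over. It then meets virus while knockdown should still be near its strongest. Six hours allows roughly one round of viral protein production, with little opportunity for secondary infection or loss through lysis. The cell is therefore still depleted when scored, and its staining reflects the original encounter.

Transfection could make that cell too sick to support virus, mimicking receptor loss. However, it sees only about 10 nM siRNA in serum, and the scramble cell receives the same lipid and RNA load. To distort the comparison, both targeting sequences would need to cause substantial extra damage, which is unlikely. Since β6 is dispensable for growth, the wells should also be similarly crowded. Scoring infection per nucleus allows for modest cell loss, and Hoechst counts alongside the mock and non-transfected wells would expose serious toxicity.

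A cell could also receive several infectious particles, hiding a partial loss of susceptibility. At 10% infection, though, the mean is only about 0.105 successful events per cell under a Poisson model. Halving susceptibility would give 5.1% positive cells, an observed drop of 49% against a true 50%, so this compression is negligible.

The percentage drop from scramble should therefore closely estimate the true effect of losing 90% of β6 on single-round infection. It can be calculated for each siRNA within each run as 100 × (1 − knockdown fraction positive / scramble fraction positive), after subtracting uninfected background. It describes that degree of depletion, which need not equal complete removal. SW480 cells ordinarily express little β6, so a drop near zero would be a credible reading of little effect.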